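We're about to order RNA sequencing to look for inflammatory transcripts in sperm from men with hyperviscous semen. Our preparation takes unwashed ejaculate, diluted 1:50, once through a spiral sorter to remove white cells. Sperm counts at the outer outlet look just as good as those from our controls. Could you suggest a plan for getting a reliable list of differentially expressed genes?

Fix purity first, or your list may reflect leukocyte RNA. Hyperviscous semen can redirect most leukocyte-sized particles outward, even diluted, without affecting sperm counts. Rerun the outer fraction at the same flow, discarding the inner, for about four passes in total. The opening one or two chiefly condition the sample, possibly by disrupting gel, and cleanup follows afterward. Treat controls identically. Track 10-µm beads through each pass in a spare aliquot until they focus inward again. Beads are only surrogates, so stain the final fractions for CD45 before sequencing.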